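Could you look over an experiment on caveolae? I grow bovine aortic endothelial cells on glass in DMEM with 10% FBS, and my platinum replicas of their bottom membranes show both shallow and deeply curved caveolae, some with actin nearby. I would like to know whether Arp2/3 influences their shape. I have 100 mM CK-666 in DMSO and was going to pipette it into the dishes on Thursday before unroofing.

Change the medium the day before. Cells given CK-666 in 2–10% serum keep plenty of branched actin, so caveolae could look unaffected simply because the networks are still there. The evidence is qualitative and comes from clathrin lattices on attached membranes, which makes step 5 essential for you.

1. Move attached cells into DMEM with 0.1% FBS for about 18 hours.
2. Replace it with L-15 containing 0.1% FBS and 200 µM CK-666, or 4 µL of stock per 2 mL. Incubate for 4 hours at 37°C without added CO₂. These times are working conditions, not known minimums.
3. Take controls through the same media with 0.2% DMSO. They are your baseline, since starvation could alter caveolae by itself. Leave a third group in 10% FBS to see whether it does.
4. Move each coverslip quickly into ice-cold 100 mM PIPES-KOH, pH 6.9, with 1 mM MgCl₂, 1 mM EGTA and 2 µM phalloidin. Sonicate for one second and fix at once in 2% glutaraldehyde. Avoid rinsing in warm growth medium, where branches return within 30 seconds.
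5. In every group's replicas, score the fraction of caveolae and of clathrin lattices touching branched actin. Networks should persist in controls and be scarce after treatment, although unbranched filaments will remain. A changed cell edge is insufficient proof. If branches are still common, unchanged caveolae settle nothing.
6. Only then classify shapes and measure areas. Check any enlargement that light microscopy can resolve by fluorescence in intact cells.
7. Test recovery by switching both drug and vehicle groups into warm L-15 with 10% FBS, unroofing every 30 seconds.

Watch for rods, probably of actin and cofilin, which may signal stress. If cells lift, skip the overnight starvation and try 100 µM for 4 hours in 0.1% FBS. If they cannot manage low serum at all, keep the serum and describe inhibition as partial.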